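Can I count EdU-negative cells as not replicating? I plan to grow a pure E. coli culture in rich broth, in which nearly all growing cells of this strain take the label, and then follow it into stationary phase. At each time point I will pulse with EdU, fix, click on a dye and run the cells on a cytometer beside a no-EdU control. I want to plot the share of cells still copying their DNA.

**Best answer:** Yes, you can. A negative misleads in mixed gut communities, where some taxa grow without labeling. Mouse fecal bacteria also show essentially no labeling in diluted fecal supernatant unless it is supplemented, usually 1:1 with reduced BHI broth. You have a single strain that labels when it grows, and it is already in rich broth, so neither problem applies. Set the gate with your clicked no-EdU control, subtract that background, and divide the positives by all cells. Keep your medium, and read unlabeled cells as not replicating during the pulse.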